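Surface biotinylation is meant to measure how much protein reaches a cell's exterior by tagging exposed lysines. The membrane protein mouse TMC1 can get there yet label weakly, probably because its lysines lie against the membrane or form salt bridges. Its human counterpart labels well.

Antibodies can mislead too. An abundant HIV envelope protein may barely stain because a sugar chain shields the antibody's site, while a related envelope stains brightly. Both methods count reachable sites, and success on a close relative guarantees nothing.

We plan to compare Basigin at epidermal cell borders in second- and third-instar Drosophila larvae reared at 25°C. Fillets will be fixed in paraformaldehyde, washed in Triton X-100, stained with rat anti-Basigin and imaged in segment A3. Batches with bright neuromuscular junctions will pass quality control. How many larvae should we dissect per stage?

Any sample size assumes that our single probe can reach its target, and we are checking that somewhere else. Hidden sites read low in every replicate. The junctions, like human TMC1 or the bright envelope, could reassure us while both stages falsely appeared to lack epidermal Basigin.

With this antibody, fixing first does leave the epidermis blank while neurons and junctions stain. Masking is a possible explanation, but the cause is unknown. Choose numbers only after this pilot.

1. Cover live fillets with primary, starting at 1:100 in detergent-free saline, for 15 minutes at room temperature.
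2. Rinse in PBS three times for 3 minutes, then fix in 4% paraformaldehyde for 18 minutes.
3. Replace Triton with Tween-20, initially 0.3%, in later buffers.
4. Image fixed-first and no-primary fillets at identical settings.
5. Estimate sample size from the variation in live-labelled epidermal signal between larvae.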